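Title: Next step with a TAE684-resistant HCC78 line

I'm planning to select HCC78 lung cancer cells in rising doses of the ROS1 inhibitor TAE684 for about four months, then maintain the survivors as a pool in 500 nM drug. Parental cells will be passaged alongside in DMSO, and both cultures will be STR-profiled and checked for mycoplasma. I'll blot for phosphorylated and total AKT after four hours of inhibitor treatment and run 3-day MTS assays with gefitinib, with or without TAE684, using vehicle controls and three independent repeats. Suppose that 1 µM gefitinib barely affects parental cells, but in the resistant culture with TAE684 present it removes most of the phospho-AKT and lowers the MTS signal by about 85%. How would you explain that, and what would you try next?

The pattern suggests a change in which kinase supports survival. Parental HCC78 cells rely on the SLC34A2–ROS1 fusion, so inhibiting EGFR alone does little. If months of ROS1 inhibition favour cells that route signalling through EGFR, gefitinib would remove their remaining input to AKT and sharply reduce growth.

One alternative is that gefitinib acts through another kinase. At 1 µM it is reasonably selective, however, and the unaffected parental cells argue against general toxicity. An off-target effect would have to account for both the rapid loss of phospho-AKT and most of the growth inhibition, which is much less likely than EGFR inhibition. Another concern is that MTS measures metabolic activity. A metabolic shift alone is unlikely to explain an 85% fall, although the assay cannot separate arrest from death. Finally, the pool may contain several resistance mechanisms, but such a large response implies that most of it shares this dependence.

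The likeliest explanation is therefore acquired EGFR bypass signalling that sustains AKT while ROS1 is inhibited. The gefitinib-only arm, after TAE684 washout, will refine this: recovery of growth would mean that either kinase suffices, whereas continued sensitivity would indicate a fuller switch to EGFR. The parental combination arm will show how much EGFR support existed before selection.

The next step is to blot phospho- and total EGFR, ROS1 and ERK in both lines with each drug and the combination, and to confirm the dependence by EGFR knockdown or cetuximab. Sequencing the ROS1 and EGFR kinase domains and measuring EGFR abundance and ligands would address the cause, while adding EGF to parental cells would test whether EGFR activation is enough to protect them from TAE684. Cleaved PARP and colony regrowth would establish whether the combination kills, and selection in both drugs would test whether it delays resistance.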